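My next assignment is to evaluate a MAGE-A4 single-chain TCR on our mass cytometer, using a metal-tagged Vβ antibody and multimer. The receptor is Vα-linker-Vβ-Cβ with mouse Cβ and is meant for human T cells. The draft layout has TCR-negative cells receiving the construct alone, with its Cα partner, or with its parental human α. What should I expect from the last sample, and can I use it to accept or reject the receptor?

I should be ready for a clear Vβ signal, because a lone α can bring this design to the surface. Reading metal tags changes nothing about how the chains assemble. If I stopped there, I could reject a usable receptor, since full-length human β can remove most of that pairing. Staining can fall about fivefold, though I will have to measure the drop on our instrument.

My main addition will be a sample with parental α plus a human β from another Vβ family. I also need to run the layout with a CDR3α point mutant, after checking that it reaches the surface with Cα and binds no multimer. If parental α restores binding, its Vα has replaced the tethered one.

A blank multimer channel with β would not finish the job, because hybrids can still function in primary T cells overexpressing parental α. I will compare mutant plus α against mutant plus Cα in those cells, measuring binding and responses to pulsed peptide and processed antigen. I will accept or reject the receptor only after that comparison.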